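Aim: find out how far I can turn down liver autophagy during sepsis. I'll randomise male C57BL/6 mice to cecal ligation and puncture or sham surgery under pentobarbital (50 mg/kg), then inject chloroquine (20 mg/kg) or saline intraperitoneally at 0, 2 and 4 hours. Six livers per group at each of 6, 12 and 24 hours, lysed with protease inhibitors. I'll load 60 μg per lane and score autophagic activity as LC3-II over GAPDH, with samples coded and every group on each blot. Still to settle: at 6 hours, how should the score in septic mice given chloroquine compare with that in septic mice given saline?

The obvious expectation is a lower score, since chloroquine inhibits autophagy and LC3-II is my measure of it. But LC3-II is made as autophagosomes form and is degraded when they reach lysosomes, so the direction depends on which step is blocked. Chloroquine acts at the clearance end, raising lysosomal pH and impairing fusion while formation continues.

Is there enough drug and time for that to matter? Three doses total 60 mg/kg, the last comes two hours before harvest, and chloroquine concentrates in liver. Autophagosomes normally turn over within tens of minutes, so six hours is ample for a backlog. Coding samples and normalising to GAPDH won't correct for this.

I'll therefore estimate flux from the chloroquine-minus-saline difference in LC3-II, comparing that difference between septic and sham mice, and add p62 as supporting evidence. If sepsis already impairs clearance, the difference will be smaller.

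At 6 hours, septic mice given chloroquine should score higher than those given saline, even though their livers are completing less autophagy.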